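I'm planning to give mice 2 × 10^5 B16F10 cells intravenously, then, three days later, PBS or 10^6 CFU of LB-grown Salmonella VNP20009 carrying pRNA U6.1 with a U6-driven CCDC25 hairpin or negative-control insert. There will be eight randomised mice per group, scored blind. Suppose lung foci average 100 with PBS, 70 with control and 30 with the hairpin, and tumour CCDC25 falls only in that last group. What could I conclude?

Delivery is the tightest step. Most of your 10^6 bacteria will go to liver and spleen, leaving very roughly 10^3 to 10^4 in the lungs, where day-three deposits are tiny. Plasmid must then reach host nuclei, which is inefficient, and melanoma cells dividing about daily will dilute it. That would make me doubtful beforehand, but your hairpin-specific fall in tumour CCDC25 is evidence that enough arrived, provided you measured comparable tumour material rather than whole lung with different tumour burdens.

Could the hairpin strain simply grow differently? It would need to raise the carrier's effect from 30 foci prevented to 70. The strains share a backbone, differ by only tens of bases, and have no polymerase III to drive U6, so such a difference is unlikely. It also would not readily explain the CCDC25 fall. Plating lungs with and without antibiotic would check both colonisation and plasmid retention.

You could conclude that the control carrier reduces foci by about 30%, and that the hairpin cuts the remainder by about 57%, most likely through CCDC25 silencing. Because extravasation is largely complete by day three, this concerns survival and outgrowth of seeded cells. A second hairpin or a resistant CCDC25 rescue would secure target specificity.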